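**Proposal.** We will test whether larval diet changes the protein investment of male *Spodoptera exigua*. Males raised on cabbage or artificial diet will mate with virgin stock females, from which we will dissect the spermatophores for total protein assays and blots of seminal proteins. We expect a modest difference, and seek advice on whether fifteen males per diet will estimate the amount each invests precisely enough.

**Review.** Before choosing a sample size, consider that the donor's output is being measured after residence in a recipient. Replication reduces scatter but leaves any consistent addition untouched. Female secretions could raise every protein total here, so more males might only give a tighter overestimate of investment.

Dissection is avoidable, because males of this species finish the spermatophore even when the female is removed five minutes into mating. Separate pairs gently at that point, keep the males alive and collect on completion. Pilot both diets, checking completeness against natural specimens, and use the observed variance and success rate to set your numbers. Keep the delay before freezing short and equal, and extract with inhibitors. Cleavage continues without her, apparently through male proteases, so unequal delays could imitate a diet effect on your blots.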